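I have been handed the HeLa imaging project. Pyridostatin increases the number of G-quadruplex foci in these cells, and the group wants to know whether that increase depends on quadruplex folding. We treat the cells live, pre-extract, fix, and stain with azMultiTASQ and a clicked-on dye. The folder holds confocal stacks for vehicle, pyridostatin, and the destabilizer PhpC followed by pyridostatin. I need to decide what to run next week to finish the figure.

What would the combination look like if PhpC blocked the ligand completely? It should resemble PhpC alone, which nobody has imaged. Vehicle cannot stand in for that. With this staining, PhpC itself can raise counts by about half in nuclei and severalfold in cytoplasm, so the combination could match pyridostatin alone despite real suppression. The evidence for that rise is thin, which is another reason to measure it myself.

I will run vehicle (V), ligand (L), PhpC (P) and both (PL) side by side, giving 20 µM PhpC an hour before the four-hour ligand treatment. I will count nucleus and cytoplasm separately at fixed thresholds, leaving out nucleoli.

Each repeat's mean counts will give me R = (PL/P)/(L/V). I need L/V clearly above one and log R below zero when tested across repeats. Since a larger denominator shrinks a ratio anyway, I also need PL − P to be less than L − V, with spots still sparse enough to count. P/V gets its own panel.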